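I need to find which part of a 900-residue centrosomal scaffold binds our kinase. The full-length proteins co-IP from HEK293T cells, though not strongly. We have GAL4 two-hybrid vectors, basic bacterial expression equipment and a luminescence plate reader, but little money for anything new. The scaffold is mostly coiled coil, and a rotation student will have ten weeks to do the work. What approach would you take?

I'd map it by yeast two-hybrid with overlapping scaffold fragments, then confirm by pull-down and co-IP.

1. In weeks 1 to 3, clone six to eight fragments of 200 to 300 residues, overlapping by about 100, plus the full-length scaffold. Use coiled-coil predictions to put boundaries between coils, and try the free AlphaFold Server for hints about the site. Order primers before the student arrives.
2. In weeks 4 and 5, test them as prey against the kinase as bait, since coiled-coil baits often autoactivate. Score on -His and -His/-Ade after three to five days at 30 °C, including empty vectors and an unrelated bait, and blot for expression. Use kinase-dead bait if wild type is toxic. A real pair sometimes activates the reporters in only a minority of colonies, so patch 50 to 100 full-length colonies individually first. Unless nearly all respond, test that many per fragment and control, and compare the fractions that grow.
3. In weeks 6 and 7, trim the best fragment to about 100 residues.
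4. In weeks 8 to 10, use a bacterial GST or MBP fusion of it to pull down the kinase from HEK293T lysate, and test whether deleting the region abolishes co-IP. Delete whole heptads to preserve the coil's register.

If nothing scores by week 5, switch to fragment co-IPs, since binding may need mammalian phosphorylation or a bridging protein. Split luciferase in HEK293T cells would suit this weak interaction and your reader even better, if you can borrow vectors and substrate.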